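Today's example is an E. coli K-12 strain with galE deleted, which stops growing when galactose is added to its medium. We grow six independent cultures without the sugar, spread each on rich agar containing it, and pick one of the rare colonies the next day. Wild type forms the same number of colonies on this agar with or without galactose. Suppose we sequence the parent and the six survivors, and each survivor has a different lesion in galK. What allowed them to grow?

Most people would first count independent hits and choose galK, and here they would be right. Let us see why that count deserves our trust.

A repeatedly mutated gene has probably been selected, but we must ask what for. Had we collected cells from a front that had spent days moving through soft agar, we would have selected faster spreading as well as relief of the defect. Even wild type evolves in that race, and the commonest mutation might have little to do with our deletion. We would need to sequence wild type taken through the same race.

Now look at our plates. Wild-type cells form colonies whether or not galactose is there, and we have asked for nothing beyond one overnight colony. There is no appreciable selection on a normal cell, so we can spare those genomes and do the ordinary analysis.

First, subtract the parent's variants from each survivor, and check for large deletions and insertions as well as point mutations. Second, establish independence. We used separate cultures and obtained different lesions, so we are not counting siblings. Third, rank the genes by hits, which puts galK on top.

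Fourth, ask whether the mechanism makes sense. GalK phosphorylates galactose. Without GalE, the cell cannot complete the pathway, and harmful phosphorylated intermediates accumulate. Losing the kinase closes the entrance to that pathway. A variety of disabling lesions is just what you would expect when loss of function is enough.

Fifth, test the claim. Put a clean galK deletion into the unselected galE strain, keeping it away from galactose during construction. Plate it on galactose beside its parent, and look for growth of the population as a whole. Then supply intact galK and see whether sensitivity returns. If both tests succeed, your leading candidate has become a demonstrated suppressor.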